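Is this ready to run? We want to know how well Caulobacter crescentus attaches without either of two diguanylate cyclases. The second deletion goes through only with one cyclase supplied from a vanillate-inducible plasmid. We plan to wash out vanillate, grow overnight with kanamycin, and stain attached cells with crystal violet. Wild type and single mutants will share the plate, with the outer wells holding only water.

Edge evaporation is the familiar hazard, and your water border deals with it. What gives me pause is that a requirement during construction is being treated as permanent. Recovering a mutant depends on recombination and competition as well as survival, so a viable one can be missed, and its rescue system then gets carried into experiments unnecessarily.

Your uninduced plasmid may make enough cyclase to sustain attachment, suggesting that the pair matters less than it does. Kanamycin and plasmid carriage add shifts of unknown direction.

Try to remove the plasmid before settling for depletion. The evidence that such mutants can thrive is narrow, so yours needs its own test. Freeze it, then passage independent cultures in PYE without kanamycin or vanillate, at 1:1,000 daily. Screen colonies each time, and verify the first sensitive ones by PCR for both deletions and plasmid loss. Compare their genomes with those of the parent and the frozen strain. If another gene is mutated, see whether restoring it impairs growth and whether disrupting it alone changes attachment. Then stain the verified null beside plasmid-free controls, with neither additive, and record growth too.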